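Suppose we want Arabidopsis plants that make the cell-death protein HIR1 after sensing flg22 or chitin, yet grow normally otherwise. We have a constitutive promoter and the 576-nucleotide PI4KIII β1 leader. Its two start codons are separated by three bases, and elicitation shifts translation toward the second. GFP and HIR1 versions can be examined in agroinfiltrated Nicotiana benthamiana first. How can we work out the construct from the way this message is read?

Protein appears when a ribosome scanning a leader accepts a start codon and translates the frame that it sets. If both starts share the payload's frame, either can yield protein. We therefore begin the payload at the second start and make the gap a length that is not divisible by three.

That deals with ribosomes that accept the first start, but it does nothing to prevent initiation at the second. Indeed, a frameshift alone leaves visible resting expression in N. benthamiana, and partial designs carrying a cell-death protein cause lesions in stable Arabidopsis. My strong suspicion is that some ribosomes run straight past the first start.

Following that suspicion, we make the first start more attractive by placing an adenine-rich Kozak context, with a purine at −3, directly before it. This by itself still leaks, so we also widen the gap. I'd put my money on the extra distance reducing bypass, though it could be making the second start poorer instead. Distance alone is also insufficient, as even a 21-nucleotide spacer leaves a trace of signal.

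The arithmetic is 3 native bases + 15 bases encoding five histidines + 1 thymine = 19 nucleotides, which keeps the frames apart. We check that the junction introduces no further start, and no stop in the first start's frame before the payload. We also preserve the entire leader, because switching depends on sequence upstream of its last 86 nucleotides. The native downstream coding sequence can go.

This cassette shows no visible GFP at rest and a clear signal with 1 μM flg22. Resting HIR1 is still detectable in infiltrated N. benthamiana, where my two suspects are defense provoked by Agrobacterium and the species itself. Stable Arabidopsis responds to both elicitors and carries HIR1 without lesions or losses in growth or seed weight.

We should therefore build the combined junction and select stable Arabidopsis lines by immunoblot, keeping those that are quiet under mock treatment and gain protein, but not mRNA, upon elicitation.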